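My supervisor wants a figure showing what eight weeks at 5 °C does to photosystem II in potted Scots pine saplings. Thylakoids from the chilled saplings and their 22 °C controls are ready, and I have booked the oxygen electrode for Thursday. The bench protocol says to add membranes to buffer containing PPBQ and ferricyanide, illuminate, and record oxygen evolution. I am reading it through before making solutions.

Followed as written, this would overstate the chilling effect. Even with both acceptors, light makes pine membranes take up oxygen, shortening the control signal and possibly reversing the chilled one. A dark correction cannot catch that, so I must remove the oxygen feeding it. Every run will start with nitrogen bubbling until the electrode reads zero. Loading membranes in the dark lets oxygen back in, so I will purge to zero again, then shut off the gas, seal bubble-free and light the chamber at once. My figure will show the early net rates.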